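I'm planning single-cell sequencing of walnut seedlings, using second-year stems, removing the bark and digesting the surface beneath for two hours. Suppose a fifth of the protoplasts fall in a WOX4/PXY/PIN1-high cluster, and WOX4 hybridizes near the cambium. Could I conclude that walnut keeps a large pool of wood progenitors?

Your count would rest on markers never shown to be exclusive in that material, so any other cells expressing them would be included. In mice, a reporter used to count rare innate lymphoid cells also marks T cells, which can swamp the tally.

Your extra cells could be rays. In poplar they express these genes and stay behind when most initials come away with the bark. You could overestimate progenitors and mistake an endpoint for an origin. Evidence across labs is mixed, so test it in walnut.

The hybridization can't decide, since rays occupy that zone too. Microdissect rays, vessels and fibers in triplicate and compare their whole transcriptomes with your clusters. Assign those three identities first, and look for progenitors among what remains.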